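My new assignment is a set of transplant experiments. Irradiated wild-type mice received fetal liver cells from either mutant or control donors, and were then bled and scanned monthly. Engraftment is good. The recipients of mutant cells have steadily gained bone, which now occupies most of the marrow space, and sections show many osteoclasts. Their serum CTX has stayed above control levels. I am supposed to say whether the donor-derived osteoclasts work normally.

Ordinarily I would fit the CTX time course and take sustained high values as proof of function. The trouble is that a growing bone surface can house a growing population of feeble osteoclasts. Even doubled CTX would not exclude severe failure, and repeated bleeds only repeat the ambiguity. Nor can I trust CTX divided by TRAcP 5b, since whatever blocks resorption might also block TRAP export.

So I need to see these cells excavate bone. With so little marrow left, I'll collect spleens from about six recipients per group and confirm that the precursors are donor-derived. I'll culture them on bone slices with 25 ng/ml M-CSF and 50 ng/ml RANKL, measuring pit area and CTX in the medium. Each mouse's values get divided by its count of multinucleated TRAP-positive cells in companion wells.

Before looking, I'll fix a margin from control variability. Provided osteoclasts form, a mutant/control confidence interval wholly beneath it means defective resorption. One straddling it calls for more mice. One above it shows intrinsic competence, though culture cannot rule out interference within the recipient.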